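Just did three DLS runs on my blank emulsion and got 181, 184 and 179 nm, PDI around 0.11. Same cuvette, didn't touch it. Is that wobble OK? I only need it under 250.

Yes, that's fine. Your runs average about 181 nm and all fall within 1.5% of that, which is normal repeatability for DLS. A PDI of 0.11 indicates a fairly narrow distribution for an emulsion, and you're comfortably under 250 nm.

Record it as 181 ± 3 nm (mean ± SD of three runs on one sample), along with the PDI, and carry on.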